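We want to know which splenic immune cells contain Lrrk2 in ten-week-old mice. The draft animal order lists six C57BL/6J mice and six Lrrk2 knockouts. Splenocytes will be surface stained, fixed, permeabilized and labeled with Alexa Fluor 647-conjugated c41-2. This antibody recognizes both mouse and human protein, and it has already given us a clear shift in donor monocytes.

Start with what makes a cell fluoresce. Its brightness is approximately F = B + kN, where B is autofluorescence plus nonspecific binding, N is Lrrk2 abundance, and k is signal per molecule. Knockouts supply B, so subtraction leaves kN.

Cross-reactivity preserves k but says nothing about N. Mouse macrophages hold roughly one-fifth as much protein as human ones, so kN shrinks about fivefold while B need not shrink at all. Wild types can then overlap knockouts, and another clone leaves N untouched.

The term to raise is therefore N. Order BAC transgenics expressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages reach approximately human levels. Keep the knockouts and add a few nontransgenic littermates. Titrate for the best transgenic-to-knockout separation among live CD45-positive, CD11b-positive cells. For each population, calculate specific signal as transgenic median minus knockout median, and report it as overexpression.

The fivefold estimate rests on limited evidence from culture, so check the littermates. If only transgenics separate, native Lrrk2 is below your detection limit.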